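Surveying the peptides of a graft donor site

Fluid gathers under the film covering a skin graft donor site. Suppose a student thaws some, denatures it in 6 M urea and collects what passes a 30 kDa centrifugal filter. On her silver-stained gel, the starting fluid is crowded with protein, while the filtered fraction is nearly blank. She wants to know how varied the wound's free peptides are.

A filtrate shows only the peptides that the extraction lets through, and urea alone recovers them poorly from wound fluid. They probably cling to large proteins or the membrane, though this explanation is untested. Moving to a mass spectrometer will not undo the loss.

The student should therefore return to her fluid and take three 100 µL portions. Each receives 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One also contains RapiGest at a final 0.05%, another contains 0.1% trifluoroacetic acid, and the third is the control. After half an hour at room temperature, she spins them through rinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g, pooling each filtrate with a 100 µL buffer wash.

She then compares 22 µL of each on a silver-stained Tricine gel. New bands in an additive lane mean that her first preparation undersold the sample. To choose a buffer, she counts unique peptides by LC-MS/MS of desalted, undigested filtrates, because similar protein counts can disguise unequal peptide yields.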